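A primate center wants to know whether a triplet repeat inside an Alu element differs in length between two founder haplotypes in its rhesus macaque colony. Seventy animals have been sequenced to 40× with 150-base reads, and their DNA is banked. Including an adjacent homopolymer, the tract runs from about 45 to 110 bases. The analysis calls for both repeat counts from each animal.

Each allele receives half the depth, C. A read of length R must cover the tract, L, plus two flanks, F, so spanning reads average (C/2) × (R − L − 2F)/R. With 15-base flanks, the shortest allele gets ten and the longest about one. Alu flanks reduce that further, so expect unreliable longer calls, although macaque error rates are uncertain.

Therefore, sequence long-read amplicons deeply from every animal, keeping the genomes for SNP haplotypes. Depth cannot average away basecalling bias, so use one model and size a subset by capillary electrophoresis before calling counts exact.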